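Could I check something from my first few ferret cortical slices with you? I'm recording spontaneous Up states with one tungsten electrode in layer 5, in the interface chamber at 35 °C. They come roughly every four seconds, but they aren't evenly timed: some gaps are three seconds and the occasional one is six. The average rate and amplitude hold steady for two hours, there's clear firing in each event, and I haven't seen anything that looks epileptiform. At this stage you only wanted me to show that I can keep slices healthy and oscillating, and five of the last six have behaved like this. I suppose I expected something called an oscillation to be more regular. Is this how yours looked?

What you describe is how healthy ferret slices should look. I have no recordings of my own, but an Up state roughly every four seconds fits the classic description by Sanchez-Vives and McCormick (2000), and gaps of three to six seconds are ordinary.

The word oscillation does oversell the regularity. Each Up state begins when spontaneous firing, usually in layer 5, recruits enough neighbors to become self-sustaining. Recovery from the previous event sets the approximate spacing, but the exact moment of ignition is partly chance.

With clear firing, two hours of stable rate and amplitude, and five good slices out of six, you've shown what you needed to. Keep the protocol as it is, and save a representative minute of trace, an interval histogram and a plot of rate over time. Note the ACSF recipe, flow rate and recovery time alongside them, so you have a reference if a later batch misbehaves. You're ready for the next step.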